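Marker staining is supposed to tell pancreas researchers how many of their isolated mouse cells are stellate cells, the organ's vitamin A-storing fibroblasts. Yet cells from its outer covering can come through the isolation and pass the same tests, inflating the count. A test reports everything that bears its marker, including things its designers never considered.

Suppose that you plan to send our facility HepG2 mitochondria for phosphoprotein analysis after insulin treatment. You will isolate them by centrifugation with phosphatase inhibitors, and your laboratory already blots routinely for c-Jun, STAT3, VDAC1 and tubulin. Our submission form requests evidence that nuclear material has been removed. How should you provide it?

Whichever protein you choose will define "nuclear" for your sample, including any copies that belong elsewhere. A transcription factor found in two organelles is like the stellate marker found on two cell types. Because yours would identify the contaminant, the error would make purity look worse, and you would spin away sample trying to improve it.

Please use histone H3. In HepG2 cells, c-Jun and Jun-D are mitochondrial residents too, so we cannot interpret their bands as nuclear contamination. STAT3 has also been reported there. Remove nuclei at 720 × g for 7 minutes, take the upper 70% of the supernatant, and collect mitochondria at 10,000 × g for 12 minutes. Send us a blot with 20 µg per fraction, including a long exposure. We look for strong nuclear H3, and mitochondria with enriched VDAC1, faint tubulin and at most a trace of H3.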